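The largest colonies on a yeast editing plate can be the worst ones to pick. When the CRISPR plasmid carries two copies of the GAL1 promoter, recombination between them probably removes the cutting machinery while leaving the selectable marker. Cells spared the cutting then grow well and remain unedited. More generally, vigorous growth under selection does not certify the trait we care about, and cells without that trait may come to predominate.

**Worked case**

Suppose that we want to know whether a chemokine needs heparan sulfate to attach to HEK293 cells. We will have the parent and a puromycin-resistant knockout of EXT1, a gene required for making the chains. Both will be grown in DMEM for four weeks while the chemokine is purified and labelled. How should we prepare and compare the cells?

Puromycin resistance, like the yeast marker, can persist without the intended trait, and four weeks allow a minority to expand. Should that minority make heparan sulfate, knockout binding will approach parental binding, and a real requirement could be missed.

In glycosaminoglycan-deficient CHO cells, producers can take over even a low-passage stock within weeks. The cause is unknown, so for HEK293 this is a suspicion to test, and colony size offers no known shortcut.

At the passage used for binding, rest trypsinised cells in medium for an hour and stain both lines with 10E4, including viability and secondary-only controls. Look for a positive subpopulation by flow cytometry. If there is one, subclone at 0.5–1 cell per well, verify single colonies, and stain about twenty. Freeze a negative clone and a positive sibling. Measure chemokine binding on ice, subtract each clone's unstained median, and take the difference between clones, restaining with every experiment.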